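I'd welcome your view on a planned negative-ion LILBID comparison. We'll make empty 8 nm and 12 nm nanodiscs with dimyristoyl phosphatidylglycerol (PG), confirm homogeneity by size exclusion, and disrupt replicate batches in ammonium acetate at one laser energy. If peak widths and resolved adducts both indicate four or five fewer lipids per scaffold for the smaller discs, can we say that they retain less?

Lipid counts are easy to misread when a difference is credited to bonding groups that may lie outside the main contact. In this system, anionic and hydrogen-bonding headgroups add no retention, probably because the scaffold mostly touches tails. Dioleoyl PG, phosphatidylserine and phosphatidylcholine come out nearly equal, and short saturated chains lower PG while leaving phosphatidylcholine high.

That mistake requires an inference about headgroups, however. You have one lipid throughout and are varying disc size, under conditions where size is known to matter. A drop of four or five is what to expect, and it exceeds the one or two that would count as a tie.

So yes, draw the ordinary conclusion. Run the comparison as planned, and with that result, report that the smaller scaffold retains fewer lipids.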